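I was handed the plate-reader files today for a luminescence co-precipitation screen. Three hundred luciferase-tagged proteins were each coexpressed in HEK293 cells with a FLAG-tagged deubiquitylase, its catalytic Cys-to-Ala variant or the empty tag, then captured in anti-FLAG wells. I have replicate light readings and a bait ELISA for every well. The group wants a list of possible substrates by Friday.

A quick ranking by variant over wild type could put real substrates at the very bottom. These lysates contain free ubiquitin, which may occupy the dead enzyme and exclude substrates whatever the readout. I'll score each bait against the empty tag separately, accepting twofold enrichment at a 5% false discovery rate from either. Proteins that repeatedly light up only with wild type stay on Friday's list. Since the plugging explanation is only an inference, I'll request a ubiquitin blot of the captured material. Strong variant-specific mono- or di-ubiquitin would move those proteins to the top.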